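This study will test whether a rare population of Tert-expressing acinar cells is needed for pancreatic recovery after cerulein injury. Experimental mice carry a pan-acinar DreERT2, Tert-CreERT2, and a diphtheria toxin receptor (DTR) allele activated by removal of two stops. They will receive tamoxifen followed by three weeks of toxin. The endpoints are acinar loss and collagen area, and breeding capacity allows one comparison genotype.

The conventional comparator omits the acinar driver and therefore misses any toxin injury arising when the whole acinar lineage depends on one possibly leaky stop. Such injury could mimic failed recovery. Our primary contrast will instead be against littermates carrying acinar DreERT2 and DTR without Cre, given identical cerulein, tamoxifen and toxin. We will report the Tert driver as unmatched. Because support for this artifact is limited and comes from liver, we will first assess damage in tamoxifen-treated controls without cerulein, with and without toxin.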